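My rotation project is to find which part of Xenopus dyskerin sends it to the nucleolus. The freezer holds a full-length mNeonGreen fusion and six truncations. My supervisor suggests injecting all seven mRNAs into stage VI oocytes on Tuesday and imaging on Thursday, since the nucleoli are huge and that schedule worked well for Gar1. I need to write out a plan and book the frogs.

An oocyte's nucleoli are built before my fusion is made. Gar1 can still join them, but dyskerin does not detectably accumulate, probably because its sites are occupied and turn over slowly. All seven constructs could look equally negative.

I will book frogs for embryos instead, where dyskerin does accumulate. Full-length mRNA goes in first, at 100–500 pg per fertilized egg, titrated down, with Gar1 as a control. After gastrulation, I will check that background-subtracted nucleolar intensity clearly exceeds nucleoplasmic intensity. Only then will I inject the truncations.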